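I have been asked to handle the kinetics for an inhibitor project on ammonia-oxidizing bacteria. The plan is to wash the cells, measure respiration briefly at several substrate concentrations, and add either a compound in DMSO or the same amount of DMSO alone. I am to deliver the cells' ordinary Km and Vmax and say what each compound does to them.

These are two questions, and they need different references. For the compounds, I want the matched DMSO control, so that I don't credit them with the solvent's effects. For the cells' ordinary kinetics, that control may mislead me. In washed Nitrosomonas europaea and Nitrosospira multiformis, 0.1% DMSO pulls both apparent constants down by about a third, and the curves still fit nicely. Results vary from lab to lab, and other species may behave differently, so I must check here.

First I'll choose how much bias I can live with. Then I'll split independent cultures, leave one half without solvent, and give the other our working dose. At matched pH and temperature, I'll take both all the way to saturation, since low-substrate rates hide the shift.

I'll fit each curve and put separate confidence intervals on the changes in Km and Vmax. Their ratio could stay put while both fall. Inconclusive intervals will mean more replicates. Unless both sit inside my tolerance, I'll deliver the solvent-free values as the ordinary kinetics.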